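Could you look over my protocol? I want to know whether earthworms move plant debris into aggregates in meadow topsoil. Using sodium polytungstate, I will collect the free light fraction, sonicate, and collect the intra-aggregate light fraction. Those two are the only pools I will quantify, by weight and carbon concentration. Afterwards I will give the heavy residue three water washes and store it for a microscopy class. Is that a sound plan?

Yes. Washing becomes a problem when you measure heavy-fraction carbon, because three washes remove around a tenth of a topsoil's total organic carbon, from nearly none to a fifth. For that job you would assay the reagent, skip the washes, use the salt-inclusive mass and check nitrogen recovery separately.

Your two pools are already collected before water touches the residue, so washing it cannot alter them. Calculate each as carbon concentration times fraction mass, divided by starting dry soil mass, and wash the residue as you intended.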